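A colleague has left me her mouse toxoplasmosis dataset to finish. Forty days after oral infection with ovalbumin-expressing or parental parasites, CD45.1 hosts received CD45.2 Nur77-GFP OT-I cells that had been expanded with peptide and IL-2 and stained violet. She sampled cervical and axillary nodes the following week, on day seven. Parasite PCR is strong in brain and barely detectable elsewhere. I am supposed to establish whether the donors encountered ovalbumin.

These signals form differently. GFP rises with stimulation and then fades, and culture or inflammation might contribute, whereas violet dye halves at every division and never returns. Day-seven GFP could therefore match across infections despite severalfold more fully diluted cells with antigen. Support for this is limited, so I'll compare both channels.

My verdict will rest on the percentage of CD45.2 cells that are violet-negative, taking the ovalbumin mean minus the parental mean at each site. It must be consistently positive across repeats. Axillary nodes may score just as highly despite the PCR, so they aren't controls.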